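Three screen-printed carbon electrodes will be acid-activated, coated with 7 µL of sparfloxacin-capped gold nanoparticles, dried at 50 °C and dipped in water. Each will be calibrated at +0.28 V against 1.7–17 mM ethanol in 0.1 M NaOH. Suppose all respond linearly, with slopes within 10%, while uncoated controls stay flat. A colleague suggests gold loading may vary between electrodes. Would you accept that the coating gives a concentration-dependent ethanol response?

Drop-casting and rinsing can leave different amounts of active gold on each electrode, and that would change the current obtained per millimolar of ethanol. It would undermine the conclusion if different concentrations were measured on different electrodes, because loading could then masquerade as a concentration effect. Here, each electrode is calibrated across the whole tenfold range, so its loading is the same for every point on its own line. Differences between electrodes can alter the slopes, but cannot create a linear trend within each calibration.

The slopes also agree within 10%, which shows that any variation in loading has only a modest effect on sensitivity. The flat uncoated controls tie the response to the coating, and ethanol oxidation on gold in alkali at this potential is chemically reasonable.

Yes, I would accept that the coating gives a linear, concentration-dependent ethanol response from 1.7 to 17 mM in 0.1 M NaOH, reproduced across three electrodes.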